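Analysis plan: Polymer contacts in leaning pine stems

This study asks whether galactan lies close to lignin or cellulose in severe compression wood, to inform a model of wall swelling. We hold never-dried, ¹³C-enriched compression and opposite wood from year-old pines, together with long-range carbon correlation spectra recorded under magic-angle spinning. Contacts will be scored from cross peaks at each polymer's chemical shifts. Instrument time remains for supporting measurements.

Establish galactan's shifts before scoring contacts, using matched 30 ms cross-polarisation proton-driven spin diffusion spectra of both tissues. Mobility editing and INADEQUATE will be insufficient because this galactan is relatively immobile and disordered, and its overlap with cellulose could produce false contacts.

At the galactose C4 positions, 78.5 ppm (4-linked) and 69.5 ppm (terminal), subtract opposite-wood slices from compression-wood slices, initially normalised to cellulose at 89 ppm. Carry forward only complete galactose patterns that persist across scaling factors. Treat contacts at shifts shared with cellulose as ambiguous.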